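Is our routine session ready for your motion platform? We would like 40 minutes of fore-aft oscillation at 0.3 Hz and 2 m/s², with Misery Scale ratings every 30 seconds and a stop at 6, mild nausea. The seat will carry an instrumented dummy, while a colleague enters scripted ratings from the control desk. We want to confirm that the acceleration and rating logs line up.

We normally query any booking that relies on an intermediate score to head off a severe outcome, because the number of grades remaining says nothing about the time remaining. A rider on this profile can go from mild nausea to vomiting between two prompts.

That requires a person to be exposed to the motion, however. Your seat holds a dummy, and your ratings come from a script at a stationary desk, so the 6 is only a signal to the software.

The session can go ahead as written. Secure the dummy as usual, start both logs, and compare their timestamps when the scripted 6 stops the platform.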